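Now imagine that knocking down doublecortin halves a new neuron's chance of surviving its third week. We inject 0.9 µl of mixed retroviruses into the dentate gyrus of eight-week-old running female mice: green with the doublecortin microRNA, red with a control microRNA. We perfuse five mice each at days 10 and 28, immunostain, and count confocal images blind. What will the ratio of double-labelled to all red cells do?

The red-only cells give you a survival reference within each injection, and days 10 and 28 bracket the third week. Running, anaesthesia and needle injury act on both populations, so their shared effects should largely cancel. What matters is anything that treats double-labelled cells differently.

One candidate is the control microRNA, which shares processing machinery with the doublecortin microRNA and could weaken knockdown in precisely the cells you score. Carrying two vectors might also stress those cells. Either effect would need to be substantial to hide or mimic a twofold survival difference, which is unlikely with a few proviral copies expressing microRNA-style hairpins. Doublecortin staining at day 10 will show whether double-labelled cells are properly depleted.

The labels could also mislead if green expression faded selectively, or if the antibodies cross-reacted. However, GFP and the usual coral-derived red proteins are readily distinguished by antibodies, and immunostaining recovers dim cells. Roughly half the double-labelled cells would have to lose detectable green while keeping red to imitate your effect, far more than I would expect over this interval.

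The ratio should therefore fall between days 10 and 28, though by less than half, because the dying double-labelled cells also leave the denominator. If the day 10 fraction is f, the day 28 fraction will be about f/(2 − f). A starting value of 0.50 becomes 0.33, and 0.30 becomes about 0.18. The quantity that halves is the ratio of double-labelled to red-only cells, so report that too. Use the same virus mixture for both groups, since the comparison assumes similar initial co-infection.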